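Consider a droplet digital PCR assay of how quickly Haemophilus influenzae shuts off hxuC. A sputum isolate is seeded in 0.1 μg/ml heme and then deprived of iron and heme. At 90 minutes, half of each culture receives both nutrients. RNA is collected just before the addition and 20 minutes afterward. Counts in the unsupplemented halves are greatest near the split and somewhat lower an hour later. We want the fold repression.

Begin with what the droplets count. For a fixed culture volume, measured copies equal N × m × e, where N is cell number, m is transcripts per cell, and e is the fraction recovered and detected. Plating informs us only about the viable part of N. Heme shortage can apparently disturb m × e while cells still form colonies, so RNA may already be erratic when counts peak.

Let R be hxuC copies divided by gyrA copies. Fold repression is R before addition divided by R afterward. Normalization cancels N and shared losses, but leaves any disturbance that affects the transcripts unequally. Precise droplet counting cannot remove that error. Hence even a mild later decline makes the baseline, and every ratio built on it, suspect.

The correction must therefore precede starvation. Test richer seeds, starting near 2 μg/ml heme, and count half-hourly through 150 minutes. Since the onset of failure is unknown, compare RNA and transcript yields across independent cultures at both harvests. Calculate repression using the lowest seed level giving sustained viability, repeatable yields and clear regulation.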